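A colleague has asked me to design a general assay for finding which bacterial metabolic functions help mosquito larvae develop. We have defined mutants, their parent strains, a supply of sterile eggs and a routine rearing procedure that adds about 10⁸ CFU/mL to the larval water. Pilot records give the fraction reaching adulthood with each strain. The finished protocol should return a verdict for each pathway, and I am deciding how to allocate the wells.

My first instinct is to fill every spare well with replicates. But the routine dose was chosen to rear larvae reliably, and it probably does so partly by delivering nutrients made in broth. A defective strain could pass on those reserves. My wells are better spent on a dose that makes bacteria live off the larval food.

I will cross strain with inoculum, about 10³ versus 10⁸ CFU/mL, within each experiment. Cells get washed, doses get plated, food stays constant and some larvae stay uninoculated. The parent must succeed at the low dose, or I titrate up until it does. Five independent replicates of singly housed first instars, checked daily for 14 days, is my starting point.

I must also reserve wells for viable counts in water over time and in fourth instars. Otherwise, a mutant that never established would look like one that failed to nourish its host.

I will analyse adulthood binomially as strain * dose with a random replicate effect, correcting the mutant-parent comparisons. Hits need normal counts and complementation. Negatives need a low-dose interval ruling out meaningful loss, reported with dose and diet. Beyond fatty acid degradation in Aedes aegypti on fish food, masking is untested, and keeping both doses lets me check.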